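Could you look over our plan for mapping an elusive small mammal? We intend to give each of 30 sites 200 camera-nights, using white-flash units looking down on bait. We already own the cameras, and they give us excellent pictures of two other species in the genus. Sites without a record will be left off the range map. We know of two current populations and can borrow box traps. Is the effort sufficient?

Start at your two known populations, because the answer depends on how often this species visits this setup. Success with its relatives cannot supply that number. Cameras that readily record other mammals may pick up Julia Creek dunnarts at only around a tenth of the nightly box-trap rate, and a similar shortfall could erase occupied sites from your map. Other groups have had mixed results, and cameras win for many species, so test both.

1. Alternate cameras and traps on the same occupied grids, taking camera bait away while traps are open.
2. Estimate p for each method as independent target detections divided by working trap-nights. Require ten-minute gaps between camera events.
3. Calculate the effort per site as ln(1 − C)/ln(1 − p), where C is your desired chance of detection. For 95%, your 200 nights suffice only if p is about 0.015 or higher.
4. Repeat with the lower Poisson limit on the count, and allow extra effort for sparser populations.
5. Survey with the better method. Report P = 1 − (1 − p)^n for every blank site's n trap-nights, and map those with low P as unresolved.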